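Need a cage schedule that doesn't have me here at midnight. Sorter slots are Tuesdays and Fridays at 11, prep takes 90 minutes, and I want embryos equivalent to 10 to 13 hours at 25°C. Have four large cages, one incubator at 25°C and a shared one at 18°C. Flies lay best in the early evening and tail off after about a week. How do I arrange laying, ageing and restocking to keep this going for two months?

Collect from 10:30 to 13:30 at 25°C on Mondays and Thursdays, then keep the plates at 18°C until prep starts at 9:30 the next morning. Development runs at about half speed there, so those 20 hours add ten, giving you 10 to 13 hour embryos. Put in a fresh yeasted plate at 9:30 on collection days and discard it at 10:30 to clear retained eggs.

To get peak laying at that hour, put the 25°C incubator lights on a timer, on at 01:00 and off at 13:00. Give adults three or four days to adjust, or rear them on that cycle. If you can't shift the lights and yield is too low, a small programmable incubator lets you collect from 17:00 to 20:00, hold at 18°C and switch automatically to 25°C at 03:00.

Restock two cages every Friday and the other two every Tuesday with young adults already on the shifted cycle. Each pair then serves two collections and retires after a week. Seed bottles on those same days, two weeks ahead of need, with a few spares, and change yeasted plates daily, leaving extra food for weekends.

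Do one dry run and stage a fixed sample at 9:30, moving the collection two hours earlier for each extra hour of development needed. Keep a logger in the shared incubator, since a degree overnight noticeably shifts the age.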